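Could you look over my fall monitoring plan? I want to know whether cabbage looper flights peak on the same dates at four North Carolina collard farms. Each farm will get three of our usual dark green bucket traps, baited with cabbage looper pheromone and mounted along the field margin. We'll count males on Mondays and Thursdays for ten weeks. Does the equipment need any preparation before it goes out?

It needs only routine cleaning and inspection. I did consider trap shade, because moths that fly in darkness can still be choosy about it. That costs you catches when you monitor corn earworm with uncovered wire cones. Along corn and sorghum in this state, those take fewer males than cones with white cheesecloth over both the body and the collector.

Your target is cabbage looper, and it prefers darker traps. The earworm remedy therefore has no place here, and your dark buckets can stay as they are.

Mount all twelve at the same height, with similar spacing and exposure on each farm, and keep weeds clear of the entrances. Start the lures on the same day and renew them together at the supplier's recommended interval. Identify the moths as you empty each bucket, since other loopers can turn up. Your visits will be alternately three and four nights apart, so divide each count by the nights elapsed, then plot each farm's mean against date to compare peaks.

Go ahead with the dark green buckets, unmodified.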